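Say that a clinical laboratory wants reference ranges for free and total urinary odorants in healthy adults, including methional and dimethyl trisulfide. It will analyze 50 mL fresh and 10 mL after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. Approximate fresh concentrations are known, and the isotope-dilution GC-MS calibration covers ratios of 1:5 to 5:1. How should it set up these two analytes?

Most people would first try the same spike per milliliter in both portions, since neither compound has an obvious conjugation site.

**1. Why does that fall short?**

Treatment typically multiplies both concentrations by about ten to fifteen. A ratio near 1:1 in fresh urine then lands well beyond 5:1.

**2. How should the spikes be chosen?**

Pilot one urine fresh, treated and incubated without enzyme, together with an enzyme-in-buffer blank. For the treated portion, begin with spike = expected fresh concentration × 10 mL × a factor of 10 to 15. Keep that amount if the measured ratio is within calibration, or adjust and repeat. Correct for any enzyme-free rise and subtract a high blank. An increase seen only in treated urine needs no correction.

**3. Can the treated range be called free plus conjugated?**

No, because the increase has not been traced to excreted conjugates. Publish one range for the free compound and another for the level after treatment, describing the difference as material released or formed by treatment.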